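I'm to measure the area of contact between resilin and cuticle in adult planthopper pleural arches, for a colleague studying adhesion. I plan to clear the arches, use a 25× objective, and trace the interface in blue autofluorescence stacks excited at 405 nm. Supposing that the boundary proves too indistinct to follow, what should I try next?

I'd be asking one channel to distinguish two adjoining substances. If both register there, the reading mixes them, and amplifying it amplifies both. Microbiologists meet this in coloured wood extract, where bacteria add cloudiness while removing colour, and a single absorbance value can't disentangle the changes.

In my arch, chitinous cuticle emits blue alongside the resilin. Turning up the laser would brighten both sides, and I could end up tracing the cuticle's outer surface as the interface.

So I should change the source of contrast, because confocal autofluorescence is inadequate in these structures. Before clearing, I'll stain overnight with 0.01 mg/ml Acridine Orange. I'll capture resilin at 520–580 nm with the 488 nm line, and cuticle at 410–465 nm with the 405 nm line, then trace where dyed material meets undyed blue material.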